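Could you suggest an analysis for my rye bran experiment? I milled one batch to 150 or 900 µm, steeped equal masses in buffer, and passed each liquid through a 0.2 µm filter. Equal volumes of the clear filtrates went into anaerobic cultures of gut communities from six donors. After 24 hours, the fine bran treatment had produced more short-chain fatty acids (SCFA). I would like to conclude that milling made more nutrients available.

Your reading is reasonable. Calculate the fine-minus-coarse SCFA difference for each donor, and report the mean with a paired confidence interval.

When cultures contain solids, even inert particles can modestly raise SCFA, especially fine ones. Results vary between labs, so such experiments need their own check with inert beads and fermentable carbon. Your filter removed the bran before inoculation, however, and the communities met only what had dissolved. You need no bead controls. Go ahead and conclude that finer milling released more fermentable material into the extract.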